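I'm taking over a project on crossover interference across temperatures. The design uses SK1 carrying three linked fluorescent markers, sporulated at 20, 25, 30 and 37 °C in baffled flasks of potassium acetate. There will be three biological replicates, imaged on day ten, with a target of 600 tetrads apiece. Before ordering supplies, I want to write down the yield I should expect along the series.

The design assumes that one technique will hold from the middle of the organism's range out to its margin. Success in the middle doesn't guarantee that. Toward a margin, the technique may be the first thing to fail, and its collapse looks just like a biological cutoff.

The exposed point here is 37 °C. The three cooler sets should sporulate well, but in the hottest flasks I should expect over nine tenths of the cells to remain unsporulated, and some of the rare asci to be incomplete. I'd be tempted to cut the most interesting temperature from the series as beyond SK1's reach.

It is within reach on solid medium, where the great majority of SK1 cells form asci at 37 °C. I couldn't have deduced that. The mechanism is unknown, and the advantage doesn't hold everywhere, since liquid does better at 10 °C.

So I'll order agar and run all four temperatures on acetate plates, keeping the method constant. Each replicate starts as a 5 mL YPD overnight at 30 °C, concentrated into 450 µL water and spread at 150 µL per plate. After ten days I'll scrape a quarter lawn into 1 mL water, measure the fraction of cells that are four-spored asci, and divide 600 by it to decide how many cells to image.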